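One tumour can rank high for a faintly expressed gene in one sequencing pipeline and low in another, possibly because assigning so few reads is uncertain. Neither pipeline's confidence interval for the link to survival includes that disagreement.

Likewise, the neural network layer that best matches a brain region's response to sounds can replicate across listeners, yet change with the comparison metric. In both fields, stability under one analysis says little about what another will give.

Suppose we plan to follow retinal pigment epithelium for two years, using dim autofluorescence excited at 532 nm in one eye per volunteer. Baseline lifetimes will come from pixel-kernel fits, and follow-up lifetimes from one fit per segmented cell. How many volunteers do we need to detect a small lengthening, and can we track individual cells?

Notice that the analysis changes midway. Recruitment shrinks sampling error but leaves any difference between methods intact. Our two fits are the two pipelines, and extra volunteers are merely extra listeners. Pooling by cell can itself lengthen mean lifetimes in dim retinal recordings, possibly by revealing the thinly sampled slow tail. We could mistake that for ageing.

So settle the analysis before the sample size. Findings differ between labs, and counts and fitting algorithm can matter, so fit pilot recordings both ways and measure the paired offset. Then use one method at both visits, and calculate recruitment from variation between subjects under that method. Track single cells by their fit-free phasor coordinates, because even pooled fit components repeat poorly.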